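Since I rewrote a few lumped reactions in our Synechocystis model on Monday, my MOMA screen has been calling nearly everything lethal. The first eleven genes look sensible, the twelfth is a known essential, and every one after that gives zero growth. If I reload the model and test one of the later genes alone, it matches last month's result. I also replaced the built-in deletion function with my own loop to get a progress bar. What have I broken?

Your new loop is almost certainly leaving each gene knocked out, so the deletions accumulate. The model tolerates the first eleven, the twelfth kills it, and every later test runs on a dead cell. Reloading clears the deletions, and getting last month's answer that way argues against Monday's edits being responsible.

Reload the model and set the loop up like this:

- Calculate the wild-type reference once, before the loop, with `ref = pfba(model)`.
- Inside the loop, open a fresh `with model:` block for each gene, so COBRApy undoes the changes on exit.
- Within that block, call `gene.knock_out()` and then `sol = moma(model, solution=ref, linear=True)`, using `linear=False` if your earlier screen was quadratic.
- Record the solver status and `sol.fluxes[biomass_id]`. MOMA's objective is a distance, so read growth from the biomass flux, and store failed solves separately from true zeros.

To confirm the diagnosis, run a known viable gene, the twelfth gene, and the viable one again. The old loop should give growth, zero, zero, and the repaired one should give matching first and third results. If you already have a reset step, check that it restores both the reaction bounds and `gene.functional`. Resetting the flag alone leaves the reactions shut, while resetting only the bounds can make isozyme deletions look lethal later.

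If state still leaks, use a fresh `model.copy()` for each gene, which is slower but isolates every test. You can also keep your progress bar by wrapping tqdm around batches of about 50 genes passed to `single_gene_deletion`, with the same MOMA method and reference.

Discard the results from the broken loop, including the plausible early ones, since only the first was a true single deletion. Then compare the full rerun with last month's. Any remaining differences are the place to check your rewritten reactions, particularly their gene rules and any rescaled coefficients, which change their weight in MOMA.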